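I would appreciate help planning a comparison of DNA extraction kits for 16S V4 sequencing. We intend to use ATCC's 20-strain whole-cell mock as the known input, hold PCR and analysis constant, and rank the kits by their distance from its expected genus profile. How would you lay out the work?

Build the comparison around two whole-cell mocks from separate suppliers. The ATCC product has a known mismatch, though it may not affect every lot: *Bacillus* comes out far above its expected 6% or so across extraction methods, and beyond 30% with some. Those same methods show no comparable distortion on ZymoBiomics cells. Distance from the ATCC profile alone could therefore condemn a serviceable kit.

Give every kit two aliquots of each mock. Calculate the targets from the lot certificates and 16S copy numbers, then plot observed over expected abundance by genus, with all kits side by side. Look first for a severe departure that they all share. Follow up any genus that disappears, since that can be a real primer or pipeline gap, and resist altering lysis merely to hit a target.

Regard the resulting order as preliminary for real specimens. If one mock is badly distorted in the same way throughout, describe that in your report and rank on its partner. Failing that, rank on the pair.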